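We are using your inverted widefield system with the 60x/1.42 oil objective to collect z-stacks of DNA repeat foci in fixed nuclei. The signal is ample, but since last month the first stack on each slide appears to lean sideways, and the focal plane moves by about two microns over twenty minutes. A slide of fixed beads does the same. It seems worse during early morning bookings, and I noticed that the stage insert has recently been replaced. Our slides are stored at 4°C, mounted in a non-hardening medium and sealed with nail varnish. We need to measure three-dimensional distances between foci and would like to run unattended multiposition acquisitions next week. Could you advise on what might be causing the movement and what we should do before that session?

The most likely cause is thermal drift as cold slides warm up, possibly made worse by a poorly seated stage insert. Sideways movement during a stack produces the lean, and the beads show that your nuclei are not responsible.

Please let slides reach room temperature in the dark for at least 30 minutes, then allow 15 minutes on the stage in contact with the oil. Keep the oil beside the microscope. The morning pattern suggests that the instrument or room is also still warming, so switch on one to two hours ahead and shield the stage from draughts.

Since the problem is recent, we should also check that the new insert sits flat without rocking and holds the slide securely. Make sure that the slide is not resting on nail varnish and that the objective clears the insert at every position.

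To separate these causes, image a room temperature bead slide every minute for 30 minutes on the fully warmed system, then repeat with a cold slide and again early in the morning. Drift only with the cold slide points to slide temperature, while drift only in the morning implicates the room or instrument. Persistent creep or jumps after stage moves suggest the insert, which we should reseat or swap. If only your samples still move, remount with less medium and seal completely.

Before next week, run an hour's trial with your intended positions. Use hardware autofocus if available, checking that it locks with your mountant, or otherwise software autofocus on DAPI at each position. Take 0.2 µm steps with 2 µm spare above and below the nuclei. Acquire all channels at each plane, and use multicolour beads to correct chromatic offsets. Autofocus will not correct lateral drift, so confirm that repeated stacks give the same distances within your required precision.

Please exclude the leaning stacks from your measurements. If the trial still drifts, use shorter attended runs until we have fixed it.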